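A psychologist would naturally assume that a quiet nature film leaves people as it found them. But solitary viewing in a dim room can itself make people feel detached. Use that film as the control for a procedure meant to induce detachment, and both groups shift, leaving a misleadingly small difference. Any comparison condition can do this if it nudges the outcome the way the treatment does.

Now come over to the bench.

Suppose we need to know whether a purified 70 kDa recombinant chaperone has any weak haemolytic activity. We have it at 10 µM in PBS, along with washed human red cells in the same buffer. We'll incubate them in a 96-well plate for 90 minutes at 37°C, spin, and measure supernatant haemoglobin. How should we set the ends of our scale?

Detergent gives us the top. For the bottom you'll want a condition in which nothing happens, and if something does happen there, a weak effect can disappear. Plain PBS is our nature film. Washed red cells can burst in it, while protein can protect them, probably by coating surfaces and membranes. Our chaperone might trade background lysis for lysis of its own, and we'd call it inactive.

So never accept equality with PBS as proof of no haemolysis. Put bovine serum albumin in the same buffer, at the chaperone's final molarity, and call that zero. Run PBS too, but report it separately. Sample at the start as well, and if the albumin wells climb well above that value, titrate the albumin, use fresher cells or shorten the incubation.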